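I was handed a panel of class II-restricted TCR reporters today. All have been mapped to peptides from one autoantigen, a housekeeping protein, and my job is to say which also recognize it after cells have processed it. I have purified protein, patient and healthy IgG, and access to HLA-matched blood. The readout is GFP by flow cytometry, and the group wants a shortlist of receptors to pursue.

Most people would start by feeding the protein to dendritic cells and keeping whatever rises well above the unfed wells. But what is in those unfed wells? Dendritic cells make housekeeping proteins too. If they already present my epitope, a good receptor will glow in both conditions, and I will cross it off for having a ratio near one.

So I need two additions above all. First, HLA-blocking antibody and its isotype, at 10 µg/mL each, must go on unfed cells as well as fed ones. Second, I need monocytes or PBMCs from the same donor. They present less strongly, so dependence on added protein may still show.

For loading, I'll let protein and high-titer patient IgG form complexes for an hour, aiming for 2 and 20 µg/mL in the well. The dendritic cells get these while maturing overnight in LPS. Each overnight coculture gets 50,000 reporters, plus 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs. My other wells will cover reporters alone, uncomplexed protein, patient IgG alone, protein with healthy IgG, cognate peptide and an unrelated TCR.

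Then I'll do two subtractions on percent GFP-positive for every receptor and cell type: fed minus unfed, and unfed with isotype minus unfed with blocker. My replicates and the unrelated TCR will tell me what counts as real.

If feeding gives a blockable gain, the receptor makes the shortlist. If the unfed signal is high and blockable, it also stays, and I'll assess feeding on the quieter cells. If it glows with no presenters, I'll suspect tonic signaling. I'll blame poor processing for a peptide-only response only when the baseline is low and my complexes work for another reporter.

There is too little evidence to predict how many will fire unfed. For any that do, blocking won't exclude alloreactivity or a different peptide. I'll want a knockdown in the presenters, and more donors sharing just the restricting allele, before saying they see the cells' own protein.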